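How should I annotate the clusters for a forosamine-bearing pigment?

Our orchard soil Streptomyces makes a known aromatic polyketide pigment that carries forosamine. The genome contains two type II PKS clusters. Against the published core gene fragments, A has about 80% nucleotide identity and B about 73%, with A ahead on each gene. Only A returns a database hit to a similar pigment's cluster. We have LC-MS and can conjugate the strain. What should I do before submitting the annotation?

Locate the forosamine genes before choosing. Core gene identity mostly reflects ancestry, published fragments may be only putatively assigned, and database hits may cover just part of a cluster. B could be your producer despite losing every comparison.

1. Run tblastn against the whole genome with the spinosyn proteins SpnO, SpnN, SpnQ, SpnR and SpnS. Look for full-length hits to all five in one place, near a glycosyltransferase. Scattered hits at around 30% identity count for little.

2. If they lie in B, and B has a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), provisionally assign the entire pigment to B. This is the decision that matters most. Do not write that A builds the backbone and B adds the sugar unless B lacks a required function or experiments demand it. If nothing distinguishes them, write "unresolved".

3. Compare transcripts or proteins from both clusters in producing and nonproducing cultures. If a cluster is silent, overexpress SARP family activators in several media, alongside an empty-vector control.

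4. Inactivate the ketosynthase or chain length factor of whichever cluster tracks production. Confirm that the pigment disappears and returns on complementation.

5. Express that entire cluster in another host, with and without the activator. Production shows sufficiency, but failure may only mean that the genes stayed silent.

In your LC-MS runs, also follow mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. Leave this modification out of the gene search, since its genes can lie elsewhere.

The evidence behind this approach is narrow and other labs' results are mixed, so let steps 4 and 5 check it for your isolate. A near-identical match across a complete, experimentally verified cluster would still be strong evidence, but you do not have one.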